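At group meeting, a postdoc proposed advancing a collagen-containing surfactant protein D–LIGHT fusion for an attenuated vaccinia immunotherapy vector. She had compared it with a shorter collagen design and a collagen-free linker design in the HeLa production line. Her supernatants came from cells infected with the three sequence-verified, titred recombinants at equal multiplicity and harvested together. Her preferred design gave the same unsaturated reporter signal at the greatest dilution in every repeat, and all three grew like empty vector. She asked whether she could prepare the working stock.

She can go ahead with the design she chose. The point to check in a comparison like this is how the protein was expressed. When a ranking comes from transfer plasmids transfected into infected cells, a collagen-containing leader may later disappoint because it is poorly made from the viral genome. In that situation, a collagen-free recombinant should be built as well before anyone commits.

Her supernatants already came from the recombinants. Any effect of genomic expression on yield is therefore included in her measurements, and the collagen-free alternative has had a fair test. Matching the infections and reading below saturation make the dilution factors comparable, while the repeats and growth comparison support the selection.

There is no reason to mark down her winner for containing collagen or to build further candidates. Activity per volume combines how much protein is secreted with how well it works, which is what she needs for this choice. She should prepare the working stock, carry out the usual identity and titre checks, and retain some supernatant as a reference.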